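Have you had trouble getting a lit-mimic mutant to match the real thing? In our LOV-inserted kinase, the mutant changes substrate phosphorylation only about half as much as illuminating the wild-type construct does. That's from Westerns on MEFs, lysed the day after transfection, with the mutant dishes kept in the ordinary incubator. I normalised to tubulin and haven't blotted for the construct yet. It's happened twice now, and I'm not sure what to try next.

Lit mimics often fall short of real illumination, but I'd blot for the construct first, since tubulin only controls for loading. I'd consider three causes, in this order:

1. There may be less mutant protein. Mutations that undock the J-alpha helix can destabilise the fusion, and MEF transfection varies between preps. If levels differ, titrate the DNA until they match, or make stable lines.
2. The cells may have adapted. The mutant acts overnight, giving phosphatases and feedback time to compensate, whereas your illumination is presumably brief. Inducing expression for a few hours reduces this.
3. The mimic may be partial, because loosening the helix needn't reproduce the whole lit state. If it's AsLOV2, try I532E with A536E in place of I539E, or vice versa. The double mutant can also be partial, depending on the fusion, so check whether it still responds to light.

Reprobe your existing lysates for the tag and total substrate. Then run wild type and mutant, each dark and lit, alongside a dark-locked control and wild type given prolonged, pulsed light. If prolonged light shrinks the wild-type effect to the mutant's level, suspect adaptation. If light pushes the mutant further, it's a partial mimic, although this test needs the photoactive cysteine intact. Include a lysate dilution series to check that the blot is linear.

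If the gap persists at matched expression, report the mutant as a partial mimic and rest your conclusions on illuminated wild type against the illuminated dark-locked control.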